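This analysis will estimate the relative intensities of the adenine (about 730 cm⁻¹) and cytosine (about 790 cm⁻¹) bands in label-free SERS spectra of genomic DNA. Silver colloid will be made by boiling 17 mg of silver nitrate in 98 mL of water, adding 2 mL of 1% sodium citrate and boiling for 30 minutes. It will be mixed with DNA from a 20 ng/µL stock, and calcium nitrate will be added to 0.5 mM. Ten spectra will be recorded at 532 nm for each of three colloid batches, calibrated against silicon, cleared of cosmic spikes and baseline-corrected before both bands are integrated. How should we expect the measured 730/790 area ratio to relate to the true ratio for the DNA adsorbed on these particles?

Let's ask what sits under each band. Our colloid starts with about 1 mM silver and 0.7 mM citrate, and we never wash it or add a displacing halide. Reduction consumes only part of the citrate, leaving the particles coated. Even the undiluted DNA is only about 60 µM in nucleotides, and calcium can bridge it to that coating without stripping the citrate away.

Adsorbed citrate has bands near 800 and 840 cm⁻¹, so it overlaps our 790 window while contributing much less at 730. With dilute DNA competing against a surface layer, a comparable contribution is plausible. If citrate added half the DNA's own 790 area, our ratio would fall by a third.

Does anything cancel this? Overall enhancement largely does, but an addition to the denominator does not. Silicon fixes the wavenumber axis, baseline correction removes broad background, and all three batches share the citrate.

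We should expect the measured 730/790 ratio to be too low, overstating cytosine, by an amount we need to measure. We can record DNA-free colloid with the same calcium and subtract it, scaled to citrate bands near 930–950 cm⁻¹, or switch to citrate-free, hydroxylamine-reduced silver.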